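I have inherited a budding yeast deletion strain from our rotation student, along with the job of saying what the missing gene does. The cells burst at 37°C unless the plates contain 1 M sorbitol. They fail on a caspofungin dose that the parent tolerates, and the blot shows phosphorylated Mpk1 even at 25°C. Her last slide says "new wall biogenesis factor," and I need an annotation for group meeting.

I cannot write that yet, because excess turgor against a reinforced wall would give all three results. I will follow A600 of washed log-phase cells in water with 150 µg/ml Zymolyase 20T, beside parent and no-enzyme controls. I also need intracellular glycerol per unit culture density, without stress. Then I will delete both GPD1 and GPD2, since removing one may not suffice, and retest the phenotypes. Slow digestion, high glycerol and rescue together point to glycerol homeostasis. Fast digestion, normal glycerol and no rescue support her slide. Meanwhile, I will report "constitutive cell wall stress."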